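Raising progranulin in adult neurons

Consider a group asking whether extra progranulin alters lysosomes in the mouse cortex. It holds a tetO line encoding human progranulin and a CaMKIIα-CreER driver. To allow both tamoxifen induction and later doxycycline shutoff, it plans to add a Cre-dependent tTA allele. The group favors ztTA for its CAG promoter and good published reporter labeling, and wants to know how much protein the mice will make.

These three alleles have never been tested together, and the case for the converter rests on a different responder. Expression requires excision, tTA production and responder activation in the same cell. Failure at any stage abolishes it, so the plausible outcomes include zero.

The closest guide is a complete cross with a similar driver. With neuronal CreER and tetO-APP, ztTA can be silent despite its stronger promoter, whereas ROSA-LNL-tTA gives roughly two to three times normal APP. This evidence comes from one laboratory and one responder, and the cause is unknown. It suggests where to begin but cannot predict a progranulin level, which must be measured as follows.

1. Start with ROSA-LNL-tTA. If ztTA is already available, test it in parallel, assuming no added protein until some is seen. Never scale one converter's output to estimate another's.
2. Breed about four mice in each of five groups: nontransgenic, responder only, converter plus responder, and heterozygous triples with and without tamoxifen.
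3. Induce at about eight weeks and collect cortex two weeks later. One regimen is 180 mg/kg tamoxifen intraperitoneally on five consecutive days. Check tolerability first, because it can kill roughly a tenth of young mice and far more old ones.
4. Establish whether any transgene is present, using a human-specific antibody and a known positive lysate.
5. Measure total progranulin with an antibody that recognizes both species equally. Divide each progranulin/GAPDH ratio by the nontransgenic mean. A value of 1 means nothing was added, so standards should bracket it, for example from 0.5 to 4 times endogenous.
6. Assess leak in untreated triples, since a Cre reporter may leak differently.
7. If expression is absent, test stop-cassette excision and tTA transcripts, or change converters.

Expand the colony only when the measured level is sufficient for the lysosome experiment.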